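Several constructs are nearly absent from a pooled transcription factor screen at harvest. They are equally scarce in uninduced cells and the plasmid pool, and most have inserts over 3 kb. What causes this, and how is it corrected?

The constructs were underrepresented before they reached the cells, most likely through size bias during library production. Long ORFs amplify and clone less efficiently, and their plasmids tend to lose out during pooled bacterial growth. Their scarcity in the plasmid pool means the harvest counts are not evidence of selection by the factors.

1. Check the measurement. If counting involved PCR across whole ORFs, long inserts may simply be undercounted. Short barcode amplicons or construct-specific qPCR will settle this.
2. Verify the individual stocks by whole-plasmid sequencing, and reclone any with deletions.
3. Grow the affected clones separately in a stable strain such as NEB Stable at 30°C, which also helps with toxic inserts.
4. Repool by moles, since equal masses shortchange larger plasmids. Avoid further pooled amplification, or use plates if it is necessary.
5. Sequence the new pool and a pilot cell population, aiming for most constructs within about threefold of the median. Long inserts also deliver less efficiently, particularly by lentivirus, so they may need a two- to threefold excess. If they still lag, use a separate sublibrary or piggyBac.

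For the existing data, normalize to starting abundance and report constructs with too few counts as untested. Normalization cannot recover missing cells, so a small supplementary screen with shared controls is usually the cheapest repair.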